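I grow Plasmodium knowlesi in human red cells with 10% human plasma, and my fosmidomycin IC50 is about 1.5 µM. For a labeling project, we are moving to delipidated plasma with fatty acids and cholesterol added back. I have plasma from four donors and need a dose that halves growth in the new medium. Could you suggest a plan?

The usual approach is to confirm healthy growth and keep the old dose, but untreated parasites make their own isoprenoids and cannot reveal a missing backup supply. In P. falciparum, even 10% plasma provides enough salvageable lipid, probably geranylgeraniol, to blunt fosmidomycin. Delipidation lowers the IC50 roughly threefold. That estimate has limited support and needs testing in your species.

Split each donor's plasma and delipidate half. Dialyze out the solvent, then supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These support growth but cannot replace prenols.

Center the new curve on 0.5 µM, using twofold steps from about 0.03 to 8 µM, and adjust until both plateaus appear. Run whole plasma alongside it. Calculate IC50(whole)/IC50(delipidated) per donor and take the geometric mean. To see whether your species salvages prenols, add an arm with 5 µM geranylgeraniol and higher drug doses.

Choose your labeling dose from the new curve. Some protection may remain, so regard neither this medium nor lipid-rich albumin as salvage-free.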